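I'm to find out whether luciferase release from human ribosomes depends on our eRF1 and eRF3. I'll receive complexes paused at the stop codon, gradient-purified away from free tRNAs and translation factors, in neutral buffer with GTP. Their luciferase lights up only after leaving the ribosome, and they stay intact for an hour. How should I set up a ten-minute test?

Spontaneous breakdown is the obvious worry, but ten minutes is well within their stable period.

I'd be removing one route and measuring only the outcome, which misleads if another route can supply it. In complete purified mixtures incubated for hours, omitting both factors can barely dim luciferase, apparently because ribosomes read through the stop. Dependence then shows as longer, RNase-resistant products. Reports conflict, so anyone using such a mixture should check a gel.

But readthrough needs aminoacyl-tRNA and elongation factors, and the gradient removes both. My ribosomes can't advance.

Simple omission will do. I'll divide one batch into replicate wells, add eRF1 and eRF3 to half and buffer to the rest, and follow luminescence for ten minutes. The extra light measures factor-dependent release.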